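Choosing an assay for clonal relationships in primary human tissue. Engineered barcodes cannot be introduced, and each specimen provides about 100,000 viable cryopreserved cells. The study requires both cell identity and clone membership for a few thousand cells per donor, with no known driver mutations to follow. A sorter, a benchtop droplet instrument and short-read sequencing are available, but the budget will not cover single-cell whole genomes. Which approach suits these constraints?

I'd use mitochondrial single-cell ATAC (mtscATAC-seq), which reads cell identity from chromatin and clonal relationships from natural mtDNA mutations in the same library. Confirm that your instrument supports ATAC on fixed cells, as the protocol was established on 10x.

1. Sort live singlets, excluding granulocytes. Pilot on spare tissue, since handling can cost half your cells.

2. Fix in 1% formaldehyde for ten minutes, quench with glycine, and permeabilize for three minutes on ice in 0.1% NP-40. Omit Tween and digitonin to retain mtDNA. On DNBelab C4, formaldehyde gives poor mtDNA recovery, possibly because crosslinks obstruct droplet PCR. If that's your instrument, fix in cold absolute methanol for ten minutes on ice instead, wash in PBS, permeabilize for ten minutes, and check the yield in your pilot.

3. Tagment and load about 10,000 cells to recover 5,000 to 6,000.

4. Start at 50,000 read pairs per cell, aiming for at least 20-fold mitochondrial coverage.

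5. Align to a NUMT-masked reference, call variants with mgatk, and assign cell types in Signac.

Expect clonal groups rather than a complete tree. Many cells will lack informative variants, especially in young donors, and you'll detect expanded clones best.

If you need transcriptomes to distinguish your cell states, or can't run ATAC, choose MAESTER, which enriches mitochondrial variants from droplet cDNA, though coverage is less even. For T or B cells alone, 5′ RNA sequencing with receptor profiling is simpler and more definitive. In aneuploid tumors, copy number inferred from the same ATAC data gives you an independent check on the major clones.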